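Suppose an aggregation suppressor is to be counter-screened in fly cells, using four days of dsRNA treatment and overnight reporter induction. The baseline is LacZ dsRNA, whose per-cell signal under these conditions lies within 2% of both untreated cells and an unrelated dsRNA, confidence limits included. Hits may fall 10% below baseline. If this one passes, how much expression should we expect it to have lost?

A verdict of "same as control" conceals whatever the control itself does. Thus a fungal strain with a repressible gene, if already defective without repressor, makes that gene seem less important than it is. A foreign-gene dsRNA can likewise dim a reporter, possibly through an off-target match, letting equally dim hits through.

For that to matter, the control must sit appreciably below neutral. Here it agrees with two independent references, well inside the tolerance. Even at 98% of neutral, the largest accepted loss is 1 − (0.98 × 0.90), or about 12%. Use the LacZ baseline without correction, and expect a passing hit to have lost no more than roughly a tenth.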